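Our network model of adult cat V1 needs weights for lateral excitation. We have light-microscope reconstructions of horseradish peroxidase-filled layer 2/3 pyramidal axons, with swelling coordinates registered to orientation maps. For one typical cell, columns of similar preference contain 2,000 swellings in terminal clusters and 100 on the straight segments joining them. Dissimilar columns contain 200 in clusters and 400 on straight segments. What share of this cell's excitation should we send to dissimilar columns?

Send about 17%, assuming equal strength per synapse. To reach that figure, you first have to turn swellings into synapses. Practically every cluster swelling counts, whereas nearly half of those on straight segments hold mitochondria without vesicles and make no synapse. Your dissimilar columns depend heavily on those segments, so raw coordinates would exaggerate their share, giving 600/2,700, or 22%.

For each destination, add its cluster swellings to 0.55 times its segment swellings, and normalize afterward. Similar columns receive 2,000 + 55 = 2,055 synapses. Dissimilar columns receive 200 + 220 = 420, and their share is 420/2,475.

Do not also weaken the remaining segment synapses. Their postsynaptic densities appear comparable in area to those in clusters, although that is no direct measure of physiological strength.

Finally, simulate with segment factors of 0.4 and 0.7, which give shares of roughly 15% and 19%. The anatomical basis is sparse, and the true factor could lie outside that range. If the model's tuning hinges on it, have swellings from your own material checked by serial electron microscopy.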